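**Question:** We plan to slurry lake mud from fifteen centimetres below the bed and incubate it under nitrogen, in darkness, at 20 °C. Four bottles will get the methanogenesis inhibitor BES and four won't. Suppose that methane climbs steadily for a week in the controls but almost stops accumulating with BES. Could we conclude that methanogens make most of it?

**Best answer:** You're identifying a source through its inhibitor, which can go wrong if a second process responds and changes the same readout. BES has that problem in illuminated, oxygen-rich lake water. It can increase methane production there, perhaps by affecting photosynthetic bacteria, so even a level rate needs interpreting with independent markers such as mcrA transcripts.

Your mud, however, is dark and anoxic. That is the textbook habitat in which methanogenic archaea dominate methane formation, and BES blocks the enzyme for their final step. With production almost abolished, there is also hardly any remaining output in which a stimulated source could hide.

So yes, draw the ordinary conclusion. Fit a slope for each bottle, normalise to dry mass, and report the difference, with its confidence interval, as net methanogenic production in your slurry.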